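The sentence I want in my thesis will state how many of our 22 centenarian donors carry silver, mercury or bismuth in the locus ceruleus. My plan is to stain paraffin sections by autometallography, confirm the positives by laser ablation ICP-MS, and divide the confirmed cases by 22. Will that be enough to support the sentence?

No, I would undercount. In this tissue, something like half or more of unstained cases map one of those metals, most often silver, and I would never see them. Demanding confirmation could lose more, because stained cases can map none of the three.

I need both measurements from everybody, taken on the same side of adjacent sections. Double positives will give me only candidate metals, so calling their grains silver would also require a silver-removal control. I'll stain and map all 22, then report how many are positive by each method and by either.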